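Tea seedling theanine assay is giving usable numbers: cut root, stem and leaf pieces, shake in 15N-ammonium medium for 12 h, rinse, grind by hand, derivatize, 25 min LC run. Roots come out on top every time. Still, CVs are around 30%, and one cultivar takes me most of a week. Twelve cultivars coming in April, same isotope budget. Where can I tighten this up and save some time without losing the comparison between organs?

I'd start with pooled tissue and bead milling, since seedling variation and hand grinding are likely sources of scatter, and neither fix costs isotope.

- Pool five or so matched seedlings per replicate, taking all three organs from the same plants. Use consistent positions and piece sizes, especially for root tips.
- Incubate about 50 mg in 1 to 2 mL in shaken multiwell plates, keeping your label concentration and 12 hours. Check once that ammonium isn't depleted.
- Blot, weigh, freeze and mill in batches, adding internal standard with the extractant. Deuterated theanine is best, provided its mass clears your 15N peaks.
- Skip derivatization if your LC-MS can run HILIC, which should take about 8 to 10 minutes. Otherwise, start the column wash just after theanine elutes.

Twelve cultivars with three organs and four replicates make 144 samples, or 24 hours at 10 minutes each instead of 60 hours. Run one replicate of every cultivar per incubation day so that day effects don't look like cultivar differences, and report labeled theanine per gram as well as enrichment.

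Before April, compare old and new methods on one cultivar, including split powders and repeat injections. If those agree closely but replicates still scatter, put more seedlings in each pool.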